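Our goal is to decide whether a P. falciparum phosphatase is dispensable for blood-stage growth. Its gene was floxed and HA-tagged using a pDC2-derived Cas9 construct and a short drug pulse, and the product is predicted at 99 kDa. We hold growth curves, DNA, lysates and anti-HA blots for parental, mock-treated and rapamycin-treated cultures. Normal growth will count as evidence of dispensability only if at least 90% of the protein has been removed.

Quick densitometry could wrongly reject a complete knockout as partial. These constructs often encode 3xHA-Cas9, which can persist, producing a 168 kDa band and a probable fragment around 95 kDa that the parent cannot expose.

Unless the map excludes HA-tagged Cas9, we will rerun the lysates on a long gel beside stage-matched parasites visibly expressing that Cas9 but no other HA protein. We will apply the threshold only to a band absent from both controls and responsive to PCR-confirmed excision. If bands overlap, the growth verdict will await a phosphatase-specific antibody.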